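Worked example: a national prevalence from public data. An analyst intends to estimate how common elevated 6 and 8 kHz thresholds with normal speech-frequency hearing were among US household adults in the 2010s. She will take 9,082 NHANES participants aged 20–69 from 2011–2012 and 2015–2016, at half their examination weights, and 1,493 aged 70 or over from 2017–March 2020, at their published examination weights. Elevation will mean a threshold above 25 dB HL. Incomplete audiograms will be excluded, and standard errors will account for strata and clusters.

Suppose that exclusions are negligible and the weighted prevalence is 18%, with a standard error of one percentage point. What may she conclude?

The first thing to check is what each set of weights adds up to. Each two-year cycle represents roughly 210 million adults aged 20–69, so halving the weights across two cycles counts that population once. The published 2017–March 2020 weights likewise represent the population aged 70 or over once, at roughly 35 million. The longer collection period doesn't inflate that total, because the weights already account for it. Since the age groups don't overlap, they can be added without further scaling for cycle length.

There is still a mismatch in dates, with younger adults centred around 2014 and older adults around 2018. The older population grew by roughly four million in between, making its share about 14% instead of 13%. Even if prevalence differed by 20 percentage points between the groups, that would move the total by only about 0.3 points, well below the standard error.

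Hearing could also have changed over those years. However, older adults carry only about a seventh of the weight, so their prevalence would have to shift by about seven points to move the total by one. That is unlikely in four or five years.

She may conclude that about 18% of US household adults aged 20 or over in the 2010s had elevated 6 and 8 kHz thresholds together with normal speech-frequency hearing, with a 95% confidence interval of about 16% to 20%. That is roughly 44 million people. She should describe it as a composite estimate, give the years covered for each age group, and state how ears and frequencies were combined. The denominator is all adults, so the share among those with normal speech-frequency hearing would be higher.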